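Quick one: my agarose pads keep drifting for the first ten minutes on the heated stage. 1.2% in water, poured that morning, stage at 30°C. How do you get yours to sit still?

Drift that stops after ten minutes is most likely the pad warming up, so prewarm the pad and slide to 30°C for 15 to 20 minutes in a humid box. If it still moves, try these in order:

1. Seal it in a Gene Frame or with VALAP to stop drying, which shows as steady creep and shrinking edges. Leave an air channel for oxygen.
2. Use only 0.5 to 1 µl of cells and let it soak in before adding the coverslip, so nothing floats.
3. Go to 1.5% agarose, cast flat between slides.

If a mark on the glass drifts too, blame the microscope, and give the stage and objective an hour to warm up. Leftover sideways drift can be corrected with StackReg in Fiji.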